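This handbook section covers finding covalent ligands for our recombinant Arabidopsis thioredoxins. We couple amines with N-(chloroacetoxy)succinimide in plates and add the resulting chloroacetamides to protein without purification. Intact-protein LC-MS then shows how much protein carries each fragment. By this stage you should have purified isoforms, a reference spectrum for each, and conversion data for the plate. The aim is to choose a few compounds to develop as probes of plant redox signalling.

1. Before adding hydroxylamine to destroy leftover ester, test every isoform. The quencher carries into the assay and can erase a protein's MS signal, even when a close relative is unaffected. This is known from a few deubiquitinases, so its relevance to thioredoxins needs checking.
2. Incubate each isoform under full assay conditions with DMSO, hydroxylamine alone, quenched amine-free reaction mixture and unquenched amine-free mixture. These separate the effects of quencher and ester.
3. Compare absolute signal as well as mass, because labelling percentages can conceal a collapsing peak.
4. Where signal holds, quench an aliquot just before use at the tested concentration. No generally safe concentration is established.
5. Where it falls, screen unquenched, provided the unquenched blank leaves most protein unmodified. Ester adds about 76 Da per acylation. If that background is heavy, use less ester or purify.
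6. Keep reagent-only wells on each plate to track background, and discard compounds that label repeatedly, since this suggests indiscriminate reaction.
7. Rank within one isoform and quench condition, because percentages across conditions cannot establish selectivity. Confirm hits with purified material to exclude effects of the mixture.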